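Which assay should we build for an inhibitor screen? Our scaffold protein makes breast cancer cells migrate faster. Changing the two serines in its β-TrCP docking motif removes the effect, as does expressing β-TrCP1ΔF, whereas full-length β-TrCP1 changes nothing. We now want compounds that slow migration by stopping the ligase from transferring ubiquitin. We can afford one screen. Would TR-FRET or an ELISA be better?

Validate the target before buying either. Mutation removes the motif and ΔF masks it, so both could exclude another partner, whatever full-length receptor does. You have shown only motif dependence.

Knock out β-TrCP1 and β-TrCP2, then restore the receptor. In each background, divide migration with wild-type or mutant scaffold by migration without it. Screen if knockout brings wild type down to the mutant and add-back reverses this. Don't abandon the target because activity survives siRNA, which leaves some receptor behind. Evidence on this problem is limited and varies between labs, so test your screening line.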